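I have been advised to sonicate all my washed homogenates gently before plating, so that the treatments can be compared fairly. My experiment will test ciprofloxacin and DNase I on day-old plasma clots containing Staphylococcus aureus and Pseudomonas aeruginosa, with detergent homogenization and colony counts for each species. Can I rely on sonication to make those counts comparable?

Not without checking. It is a sensible first attempt, but it is unproven here.

Each plated particle containing live cells gives one colony. With N live cells, averaging m per particle, the count is C = N/m. Dividing the combination by ciprofloxacin alone gives:

Count ratio = survivor ratio × (m with drug alone / m with the combination).

The count ratio therefore measures survival only when m matches. Halving m conceals a halving of survivors. DNase I raises S. aureus counts in these clots, probably by lowering m. Include untreated and enzyme-only arms to see the shift, but don't subtract it, since N may also change. Use whole-clot totals, including washed released cells.

To test your processing, give halves of a washed, enzyme-free homogenate DNase I or buffer, too briefly for growth, then examine and plate them. Few clumps and similar counts mean you can skip sonication. Lingering clumps need stronger dispersal, while smaller clumps with higher counts reveal undercounting. In that case, sonicate every arm, and use the counts if clump sizes match and already dispersed cells survive the setting. If either test fails, adjust it or try brief digestion.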